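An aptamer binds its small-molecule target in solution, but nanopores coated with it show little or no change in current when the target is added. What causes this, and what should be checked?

Most often, binding happens but changes too little in the pore to affect the current. A small molecule adds little volume or charge, so the signal depends on the aptamer rearranging, and a prefolded aptamer may barely move. The other main causes are failed attachment, measurement conditions that hide the change, and loss of binding on the surface.

Check the coating first, because that's quickest. Compare I–V curves after each step in about 10 mM KCl. On glass, an aminosilane should weaken or reverse rectification, and DNA should shift it back. If those shifts are missing, replace the silane and linker, and freshly reduce and desalt any thiolated DNA.

Next, record full sweeps before and after 15 to 30 minutes with target at 10 to 100 times the dissociation constant, alongside a matched solvent blank. The response may appear at only one polarity. In a rectifying pore, look first at the low-current branch, normally with the inner electrode positive. Switching changes the DNA layer's charge density and probably its ion permeability, and these effects add on that branch but tend to cancel on the other. Use the buffer in which binding was demonstrated, including its magnesium or potassium. Wide pores and high salt both mask surface changes, so try openings around 10 nm, since even 20 nm can be too wide, and lower the ionic strength only as far as binding tolerates.

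If the coating is present but still silent, test the tethered aptamer independently, for example by target depletion on beads using the same attachment chemistry. If binding is lost, attach the other end, add a short spacer or reduce the grafting density. Refolding before coupling, with five minutes at 95 °C followed by cooling, is also worthwhile.

If binding survives, look for a structural change by circular dichroism or FRET, bearing in mind that an unchanged CD spectrum doesn't exclude one. With little movement, shorten the closing stem so that folding depends on the target, or add a short complementary strand that the target displaces. Displacement gives a much larger charge change, though the sensor needs reloading. Confirm any recovered signal against a scrambled sequence.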